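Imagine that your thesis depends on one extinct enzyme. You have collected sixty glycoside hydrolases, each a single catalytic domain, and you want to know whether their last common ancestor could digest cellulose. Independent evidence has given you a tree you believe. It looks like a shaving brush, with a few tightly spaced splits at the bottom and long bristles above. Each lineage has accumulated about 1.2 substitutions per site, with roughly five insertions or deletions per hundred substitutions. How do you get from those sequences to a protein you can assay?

Most people would hand the tree to a phylogeny-aware aligner such as PAGAN, assuming that correct information must help. For most nodes it does. Near the root of a family like this, however, it can make the reconstruction considerably worse. Clustal Omega behaves similarly, whereas PRANK benefits all the way down. The reason has not been established.

So begin with a quick alignment, check the depth, shape and gap frequency, and find your node. Ours is the root, so choose MAFFT L-INS-i, with `--localpair --maxiterate 1000`. For several domains, you would choose E-INS-i, replacing `--localpair` with `--genafpair`. This is your biggest decision. In round terms, it can mean getting a fifth of the positions wrong where other aligners might miss a third or more.

Now align again with PRANK, giving it your tree. Should you be tied to PAGAN or Clustal Omega, let the program make its own guide tree for the root, and provide yours for younger ancestors.

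Take each alignment, with nothing trimmed away, and perform marginal reconstruction with likelihood-based indel inference. At this stage you always use the tree you believe.

Lay the ancestors side by side. Their differences mark uncertain positions, and one that is much longer than its rival or the modern enzymes deserves suspicion. Why? Underalignment puts related residues in different columns, and those columns probably become extra ancestral residues. Overalignment appears to be the more forgivable mistake.

Finally, remember that this ranking comes from simulations on known, clock-like trees. Real proteins, lopsided trees or newer software could change it. To break a tie, simulate on your own tree with realistic indel rates, run each pipeline, and align its ancestor to the true one. Add up extra residues, missing residues and mismatches, divide by the length of that pairwise alignment, and subtract from one. Judge that score at the root, because a good average can hide a bad root.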